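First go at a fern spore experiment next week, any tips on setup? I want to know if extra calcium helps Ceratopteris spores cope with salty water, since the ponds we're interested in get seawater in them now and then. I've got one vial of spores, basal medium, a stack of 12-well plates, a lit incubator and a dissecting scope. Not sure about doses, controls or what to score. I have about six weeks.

I'd cross four NaCl levels (0, 50, 100 and 150 mM) with three calcium levels (basal, plus 2 or 5 mM extra CaCl2). That fills one plate, so run four with shuffled positions. Seawater is roughly 470 mM sodium, making your top dose about a third strength. Use only a third of your spores, leaving enough for a second round.

Soak them overnight, sterilise for three minutes in about 0.9% hypochlorite and rinse three times in sterile water. Sow 30 to 50 per well on 2 mL of medium with 1% agar, keeping numbers even because crowding produces more small males. Add the calcium after autoclaving to limit precipitation. Grow at 28 °C in continuous light, in a clear lidded box with damp paper, since evaporation raises salinity.

Score germination (an emerging rhizoid) on days 5, 7 and 14. On day 14, also record browning and photograph ten randomly chosen hermaphrodites, the notched ones, per well for area in ImageJ. Growth often suffers before germination does. Treat wells as your replicates, and compare each with the salt-free well at the same calcium level, to separate protection from generally better growth.

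Since your ponds are only sometimes salty, check recovery too, as stalled and dead spores look alike. On day 14, move ungerminated spores to plain basal medium, keeping wells separate, and rescore a week later. Calcium may or may not help them survive, so compare spores from the same salt dose with and without the extra.

Use weeks four to six to repeat around the dose that halved growth. Add matched MgCl2 to test calcium specificity, and diluted artificial seawater, which brings its own calcium and may show a smaller benefit.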